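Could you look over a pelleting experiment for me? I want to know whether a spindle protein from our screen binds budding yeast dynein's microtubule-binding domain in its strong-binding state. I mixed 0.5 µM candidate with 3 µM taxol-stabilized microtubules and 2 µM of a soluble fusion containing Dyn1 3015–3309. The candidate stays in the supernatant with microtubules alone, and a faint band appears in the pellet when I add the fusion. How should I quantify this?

A band like yours arises in two steps: dynein binds the microtubule, and the candidate binds dynein. Both can depend on how the stalk helices align. Your boundaries give the weak 89:82 register, so the band may understate the interaction, and adding more fusion only corrects occupancy.

Make a strong-binding version by grafting Dyn1 3097–3220 directly onto seryl-tRNA synthetase (SRS), between 23 residues of its outgoing helix and 29 of its return helix. Should your candidate contact the stalk, fuse 3019–3309 to SRS instead. Those four residues shift the register to 85:82, but full strong binding also requires a K3077C/A3250C disulfide, kept in non-reducing buffer.

Pellet the new protein with a range of excess polymerized tubulin concentrations, T, and fit fraction bound = Bmax × T/(Kd + T). Look for about 1 µM with the graft.

Next, titrate old and new fusions against your 0.5 µM candidate, and plot pelleted candidate against pelleted fusion. Include kinesin on SRS to exclude scaffold binding. This readout comes from microscopy, so check that your gels respond linearly and nothing sediments without microtubules.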